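A hasty reader would conclude that aged rats have lost much of their ability to weaken synapses. Four hours after brain slices are cut, aged tissue does respond far less than adult tissue. Wait two more hours, though, and the gap nearly closes. The ability emerges more slowly, for reasons still unproven.

Notice that testing both groups simultaneously gives no protection. Whenever groups develop at different speeds, an early comparison confuses pace with capacity.

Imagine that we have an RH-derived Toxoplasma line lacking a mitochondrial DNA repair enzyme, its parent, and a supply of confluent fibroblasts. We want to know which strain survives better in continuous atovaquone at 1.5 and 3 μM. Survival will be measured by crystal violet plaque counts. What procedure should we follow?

Think of the treated mutant as the aged tissue, and of plaque formation as the response that needs time. Stain everything at one week, and its survivors may go uncounted. We could call it as sensitive as its parent, or more so, when it actually survives better.

A repair-deficient line can tolerate atovaquone while growing too slowly for plaques to show at days 5–7. Empty wells therefore call for longer incubation, with the exposure unbroken. Let about 500 tachyzoites per well invade for 4–5 hours before adding drug. Look for healthy vacuole clusters in spare plates on days 5 and 7. Fix separate vehicle plates during that interval, then fix the treated plates of both strains together around day 12.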